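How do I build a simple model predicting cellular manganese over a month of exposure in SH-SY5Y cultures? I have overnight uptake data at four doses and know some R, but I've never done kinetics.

Start with one compartment, where manganese enters from the medium and is lost through efflux and cell division: dC/dt = kin × M - (kout + g) × C. Here C is manganese per million cells above untreated background, M is the added concentration, and g is ln(2) divided by your measured doubling time.

With constant M, the solution is C(t) = kin × M × (1 - exp(-k × t))/k, where k = kout + g. Plot your overnight values against dose. If they flatten, replace kin × M with Vmax × M/(Km + M).

One time point can't separate uptake from loss, so run one more experiment. At a nontoxic middle dose, sample triplicates at 0, 2, 6, 24, 48 and 72 hours, plus 1, 3, 6 and 24 hours after washout. Fit an exponential decay to the washout with nls() to get k, then fit kin from the uptake data. Meanwhile, try efflux half-lives of 2, 12 and 48 hours, refitting kin each time, to see the range of predictions.

Use deSolve if you want to add medium changes and splits. Expect a predicted plateau within days to about a week, and check it with harvests on days 7, 14 and 28. Later drift suggests that transport or growth is changing, so count cells at every passage.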